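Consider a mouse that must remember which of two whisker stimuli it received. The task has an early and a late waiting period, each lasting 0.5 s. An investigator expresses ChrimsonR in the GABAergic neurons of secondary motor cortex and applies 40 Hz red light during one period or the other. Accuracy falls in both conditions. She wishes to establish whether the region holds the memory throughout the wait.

The early deficit is ambiguous. A cortical circuit can remain inhibited well after its opsin channels have closed and its GABA-A currents should have decayed. A fast early train may therefore disrupt the late period as well.

The remedy is to use the lowest frequency that silences the tissue. In motor cortex, 10 Hz with 2 ms, 2 mW pulses at 635 nm can suffice, whereas the superior colliculus calls for about 20 Hz. Neither figure is widely validated, so each region requires its own measurement.

Optrode recordings are made in awake mice of equal expression time. Trains of 0.5 s at 5, 10, 20 and 40 Hz are each repeated about 20 times, flanked by 4 s of baseline and several seconds of recovery. Suppression in inhibited units is S = 1 − (train firing rate / baseline firing rate). The investigator takes the lowest frequency with S near one, little spiking between pulses and recovery much shorter than 0.5 s. She then repeats the behavioral experiment at that setting.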